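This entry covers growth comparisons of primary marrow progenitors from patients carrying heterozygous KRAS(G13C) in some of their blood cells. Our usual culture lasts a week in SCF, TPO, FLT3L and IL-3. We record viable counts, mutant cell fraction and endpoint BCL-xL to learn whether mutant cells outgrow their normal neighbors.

One cocktail cannot settle this. In iPSC-derived progenitors, the mutant survives and cycles better in SCF plus FLT3L but yields fewer cells than wild type with IL-3. Findings vary between labs and may not transfer to marrow, so establish the direction yourself.

1. Split sorted progenitors equally among single cytokines, SCF plus FLT3L with and without IL-3, and the full cocktail. This isolates the contribution of IL-3.
2. On days zero and seven, calculate cells = viable events × beads added / bead events. Multiply by each genotype's fraction, because the culture is mixed.
3. Divide mutant fold expansion by wild-type fold expansion to correct for unequal inputs. Check across independent samples whether IL-3 brings this below one.
4. Measure EdU and death by genotype in lean and rich media, retaining dying cells, because either process can change yield.
5. Compare BCL-xL within each patient after culture, but never infer population survival from it. It describes only the cells that remain.
6. Report every ratio with its medium, since another medium could reverse it.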